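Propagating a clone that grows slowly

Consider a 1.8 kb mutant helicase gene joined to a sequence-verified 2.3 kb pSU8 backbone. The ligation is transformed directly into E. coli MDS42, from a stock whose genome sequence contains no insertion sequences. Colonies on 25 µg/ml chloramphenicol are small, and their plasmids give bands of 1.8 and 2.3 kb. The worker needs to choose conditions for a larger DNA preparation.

The standard 25 µg/ml is appropriate for this preparation. A burdensome gene in pSU8 calls for gentler selection, at about 10 µg/ml, when the host may contain IS10. In such hosts, routine doses can enrich plasmids that have acquired the element upstream of cat, adding 1.3 kb to the backbone while leaving the insert intact.

That event requires a source of IS10. Here the host stock has been shown to lack insertion sequences, the backbone was verified, and the ligation passed through no other strain. There is consequently no element to move, and no reason on this account to reduce the dose or compare concentrations.

Pick a fresh colony, grow a starter culture at 25 µg/ml, and dilute it into the preparative culture at the same concentration. Freeze some of the starter and avoid needless subculturing. After purification, repeat the digest and sequence the insert, since a costly gene can still suffer deletions or point mutations. If the bands remain at 1.8 and 2.3 kb and the sequence is correct, use the DNA.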